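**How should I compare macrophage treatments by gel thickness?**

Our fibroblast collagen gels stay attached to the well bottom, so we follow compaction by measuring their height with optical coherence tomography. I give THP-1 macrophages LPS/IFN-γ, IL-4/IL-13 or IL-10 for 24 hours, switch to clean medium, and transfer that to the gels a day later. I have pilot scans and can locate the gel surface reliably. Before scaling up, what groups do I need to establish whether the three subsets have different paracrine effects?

Your switch to clean medium comes just after M1 cells have released most of their TNF-α, IL-1β and IL-18. Factors such as IL-8, MCP-1 and TGF-β keep appearing, so all your treatments could change gel height while looking much like one another. Transferring the earlier medium brings its own problem, as LPS/IFN-γ affects compaction directly. I would recreate the early secretions without the stimulants.

1. Save the medium at 24 hours, spin it down and store it at −80°C. Refeed without stimulants and save the 48-hour medium too. Do this for at least three independent batches.
2. Measure the six factors above, IL-12 and your polarising cytokines in both harvests. Consider including IL-6.
3. If the distinguishing cytokines survive the switch, your current design may do. Otherwise, spike fresh medium with recombinant factors at each subset's mean early concentrations, leaving out the stimulants.
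4. Incubate each stimulant mix in cell-free medium for 24 hours so that it ages as it would in culture.
5. Give polymerised gels plain medium, real early medium, aged stimulants, the recombinant blend, or the blend plus aged stimulants.
6. Keep serum equal across compared groups. Try the blends at 2.5% and 10%, preferring 2.5% because serum drives compaction and can hide effects.
7. Scan at baseline and at 24, 48 and 72 hours. For your attached gels, percentage compaction is 100 × (1 − height/initial height).

The crucial check is whether blend plus stimulants behaves like real early medium. If it doesn't, suspect a missing factor or a wrong active dose. If it does, compare the blends alone. Early medium versus stimulants alone tells you whether carryover could account for the activity.

The supporting evidence is slim and concerns THP-1 cells with dermal fibroblasts, so your own assays matter. Your conclusions will cover only the proteins you added, excluding vesicles, lipids and two-way signalling.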